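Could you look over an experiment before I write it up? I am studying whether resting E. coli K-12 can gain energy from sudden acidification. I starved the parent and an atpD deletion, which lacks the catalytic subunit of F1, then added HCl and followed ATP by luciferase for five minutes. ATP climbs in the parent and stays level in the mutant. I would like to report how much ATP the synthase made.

That level trace may come from cells that have also lost substrate-level ATP production, so subtracting it could overcredit the synthase. Repeat with an FO deletion included, since one with healthy metabolism can still respond to acid. Split every starved batch into acid, mock and 5 mM glucose treatments, and correct each ATP change for its mock. Read glucose first. Subtract a mutant's acid response from the parent's only if it handles glucose normally. Call the difference provisional and any remaining mutant rise unexplained. If both mutants fail, leave the synthase's share unquantified.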